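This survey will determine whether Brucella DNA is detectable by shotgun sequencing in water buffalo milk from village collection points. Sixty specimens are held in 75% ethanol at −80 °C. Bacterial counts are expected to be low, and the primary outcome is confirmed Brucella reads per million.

Specimens will undergo host depletion, because buffalo DNA would otherwise swamp the target. Ethanol preservation does not preclude this step, and detection at tens of cells per mL remains feasible. Pellets will be cleared of ethanol, resuspended in PBS and treated with HostZERO before bead beating. As supporting evidence is narrow, a pilot will compare depleted and undepleted halves, with unspiked milk and milk spiked before preservation. Depletion will be retained if the outcome rises and clearly exceeds background. Apparent Pseudomonadaceae gains will be checked against sequenced kit blanks for contamination.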